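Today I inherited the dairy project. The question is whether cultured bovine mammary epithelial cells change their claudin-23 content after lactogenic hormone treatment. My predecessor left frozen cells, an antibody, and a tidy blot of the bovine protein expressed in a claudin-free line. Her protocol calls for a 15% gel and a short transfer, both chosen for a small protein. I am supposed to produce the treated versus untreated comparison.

Her blot tells me that the antibody binds, but I still don't know where the mammary cells' own protein runs. Claudins can hold together in SDS. In human T84 cells, claudin-23 can appear near 130 kDa, roughly four times its size in transfectants. Something that large would barely move through her gel and might transfer poorly, leaving me to report a false absence.

One human line and one antibody cannot predict cow cells, and plenty of claudins run as monomers, so I will assume no position.

First I will switch to a gradient gel, adjust the transfer to cover 15 to 250 kDa, and probe the entire sheet. Then comes the essential part, which is comparing two unrelated siRNAs against bovine claudin-23 with a non-silencing one in equally confluent, equally differentiated cultures. Whatever drops with both is my band, and I will look for dimmer junctional staining as confirmation.

Only then will I quantify the hormone effect, noting the observed mass and my lysis, reduction and heating conditions.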